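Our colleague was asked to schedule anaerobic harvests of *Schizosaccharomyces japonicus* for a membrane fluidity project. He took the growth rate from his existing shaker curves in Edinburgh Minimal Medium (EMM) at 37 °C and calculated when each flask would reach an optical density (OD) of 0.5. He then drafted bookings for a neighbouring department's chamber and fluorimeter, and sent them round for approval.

The bookings should wait for an EMM pilot in that chamber. His estimate could prove close, since this yeast substitutes hopanoids for sterols and can grow at about its aerobic rate in anoxic EMM at 37 °C. But failure in EMM has also been reported, without supporting data, and nobody knows why laboratories differ. Shaker curves cannot tell him which outcome he will get.

He should grow a preculture in oxygen-purged EMM inside the chamber until exponential growth ends, then inoculate the pilot from it at 37 °C. Otherwise, lipids made in air could flatter the early growth. The membrane samples need this passage too.

Aerobic EMM and anaerobic yeast extract with supplements (YES) should run alongside. If both grow while anaerobic EMM stalls, he can adopt YES or buffered, supplemented yeast nitrogen base, without adding sterols.

Once he has measured the lag and the exponential slope μ of ln(OD) against time, he can schedule harvest at lag + ln(0.5/starting OD)/μ, provided that growth is still exponential at 0.5.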